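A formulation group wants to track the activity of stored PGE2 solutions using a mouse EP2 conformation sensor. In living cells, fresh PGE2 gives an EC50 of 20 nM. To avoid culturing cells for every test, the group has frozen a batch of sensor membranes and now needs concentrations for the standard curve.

The signal arises from occupied receptors, so the fractional response at concentration A is f = A/(A + EC50). That EC50 reflects affinity, which prostanoid receptors often lose when cells are broken, even in matched buffer. Allow for a 10- to 30-fold rise, here to 200–600 nM. At 600 nM, reaching 97% requires about 20 µM, so use eight half-log standards from 6 nM to 20 µM. Laboratories report mixed results, and mouse EP2 is an extrapolation, so check the shift against living cells and confirm both plateaus.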